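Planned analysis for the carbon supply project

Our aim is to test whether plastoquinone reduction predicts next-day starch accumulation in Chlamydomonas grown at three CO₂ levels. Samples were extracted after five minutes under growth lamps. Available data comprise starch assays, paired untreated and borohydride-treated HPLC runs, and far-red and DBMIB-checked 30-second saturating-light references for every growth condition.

Starch will be regressed on F, the untreated plastoquinol signal divided by the borohydride-treated signal. This reduced fraction of total plastoquinone will be reported first. The index 100 × (F − F_far-red)/(F_saturating − F_far-red) will follow, with values beyond 100% neither clipped nor excluded. Even a DBMIB-confirmed reference can be exceeded: it reduces approximately half the total, while minutes of moderate light can reduce two-thirds. Clipping would erase variation that the regression needs. Storage exchange is the suspected cause, so any overshoot will prompt a time course including total plastoquinone per cell.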